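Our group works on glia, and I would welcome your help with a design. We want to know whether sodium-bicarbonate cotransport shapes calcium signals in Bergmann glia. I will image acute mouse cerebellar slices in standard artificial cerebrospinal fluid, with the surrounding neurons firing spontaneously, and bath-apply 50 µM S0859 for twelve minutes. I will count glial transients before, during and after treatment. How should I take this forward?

Start by testing whether the neurons in your slices keep their GABA-A responses in S0859. Your dose blocks these responses postsynaptically within minutes in mature hippocampal cultures, although the effect is not established in slices. Imaging glia does not exempt you, because lost inhibition could change neuronal firing and, through it, glial calcium. Recovery on washout would not distinguish that from a transporter effect.

In separate slices, add 1 µM tetrodotoxin and record neuronal responses to focal isoguvacine. Use 30 µM, which works in culture, and confirm a clear baseline response. Repeat during 50 µM S0859 for all twelve minutes.

If responses fall, this experiment cannot establish a role for the transporters. If they hold, the confound is unlikely, but you still need an independent manipulation. Genetic deletion is workable in embryonic hippocampal cultures, though mice lacking NBCe1 die young, which limits slice work.

Run the agonist test before imaging, and credit cotransport only if the responses survive and independent evidence agrees.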